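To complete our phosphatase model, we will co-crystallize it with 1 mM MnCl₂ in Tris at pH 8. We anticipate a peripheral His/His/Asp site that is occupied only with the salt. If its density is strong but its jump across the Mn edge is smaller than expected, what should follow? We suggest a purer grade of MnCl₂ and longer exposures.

Review: Both fallbacks keep attention on the added ingredient. Yet when a site is full and that ingredient's signal is modest, something else may account for the balance, probably a scarce species with higher affinity. With these ligands I would suspect zinc. Purer salt won't remove any carried by protein or labware, and longer exposures could simply make you more confident in an overstated manganese assignment.

The site may need MnCl₂ and nevertheless contain mostly zinc, so spend the extra time at other energies. Survey crystals grown with and without the salt by fluorescence at about 12 keV. Then collect low-dose anomalous data from one crystal at 9.60 and 9.70 keV as well as 6.50 and 6.60 keV, straddling any other detected metal's edge too. If sulfur-normalized peaks jump for both zinc and manganese, report both, with rough occupancies.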